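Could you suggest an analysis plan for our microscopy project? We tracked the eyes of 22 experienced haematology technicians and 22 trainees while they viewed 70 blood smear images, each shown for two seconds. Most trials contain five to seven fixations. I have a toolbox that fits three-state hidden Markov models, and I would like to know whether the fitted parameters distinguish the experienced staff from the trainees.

Plan to run the complete analysis at least ten times, from seeds listed beforehand. With so few fixations, the toolbox's random starting values affect the parameters, and averaging over smears may not stop them from changing your conclusion. Permuting labels on one run cannot expose this, as nothing gets refitted.

1. For each seed, fit all the models afresh, with three consistently ordered states.
2. Cross-validate a classifier for each smear, initially on the first principal component only. Derive scaling and components from the training observers, with both groups pooled.
3. Reassign expertise labels between people about 2,000 times and redo step 2. Expect an average close to 50%, and investigate leakage if it is clearly higher.
4. Publish one row per seed, giving mean accuracy, median accuracy, shuffled accuracy and p. Leave none out.

Describe the difference as fragile if the rows disagree about significance. A strong expertise effect may prove stable, but experience across toolboxes is limited, so let your own table settle that. Compare the groups' fixation counts and durations too.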